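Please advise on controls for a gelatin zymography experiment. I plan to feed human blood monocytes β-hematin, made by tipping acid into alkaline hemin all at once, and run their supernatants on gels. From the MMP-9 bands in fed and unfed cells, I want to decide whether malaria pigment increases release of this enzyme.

Adding the acid all at once favours nanocrystals. By mass, these outstimulate parasite-sized synthetic crystals in a mouse macrophage line, though that isn't established for human monocytes. Yet in monocytes, unsized acid-precipitated hemozoin can miss the MMP-9 increase natural pigment causes, so unchanged bands would not answer your question.

Add the acid dropwise with stirring, hold unstirred at 70°C for 18 hours, and confirm 0.8–1.0 µm crystals by electron microscopy. Feed parallel wells natural pigment containing equal heme. If the lanes disagree, report both and let natural pigment decide the answer.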